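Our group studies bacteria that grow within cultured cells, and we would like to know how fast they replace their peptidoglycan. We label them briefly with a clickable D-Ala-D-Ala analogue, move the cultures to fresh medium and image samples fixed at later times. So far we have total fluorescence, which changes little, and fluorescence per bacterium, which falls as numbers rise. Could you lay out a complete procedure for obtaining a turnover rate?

Your signal arises from two opposing processes, incorporation of probe at rate I and removal of wall label at rate kL. Free or precursor-bound probe can outlast a wash and sustain incorporation, holding the total near I/k. Division then spreads that total among more bacteria. A rapidly replaced wall thus looks just like a stable one, and no growth correction separates them. You have to shut off incorporation.

1. Choose a fast, reversible inhibitor and show that cultures given it together with probe stay unlabeled. Everything else depends on this check. For Chlamydia, use 125 µM MP265 or the more toxic A22 at 75 µM. Species that build septa without MreB may need something else. Avoid β-lactams, which allow incorporation, and D-cycloserine, which boosts it.
2. Pulse, wash and start three chases containing inhibitor, vehicle or excess unlabeled D-Ala-D-Ala. Relabeling can continue despite the competitor, so a flat curve in that arm proves little.
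3. Fix at 0, 5, 15, 30, 45 and 60 minutes, and then every hour.
4. Withdraw the inhibitor from additional wells at one hour, and fix after 30 and 60 minutes without probe. Returning fluorescence reveals a reservoir in active bacteria. Stronger recovery with D-cycloserine, which depletes the native dipeptide, supports that reading. Recovery cannot distinguish storage from recycling.
5. Measure integrated fluorescence per inclusion or infected cell and subtract background. Fit the inhibited series to L(t) = A·exp(−kt) + C, where C is the residual signal. The half-life is ln(2)/k.
6. Rule out lysis and cell loss with a bacterial counterstain and a viability assay, and confirm with a second inhibitor.

Describe k as label loss during arrested synthesis, because arrest may change degradation. The ordinary chase can be off by roughly tenfold, but the evidence comes from Chlamydia's narrow, dynamic ring, and your species may differ. Call turnover slow only if label persists under the verified block. If blocked and vehicle curves match, your simpler protocol is adequate.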